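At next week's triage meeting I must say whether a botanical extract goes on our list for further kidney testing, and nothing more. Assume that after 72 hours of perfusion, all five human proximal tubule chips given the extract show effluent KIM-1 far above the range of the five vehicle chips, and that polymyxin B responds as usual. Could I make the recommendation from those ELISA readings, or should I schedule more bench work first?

You can make it from those readings. Extra bench work is needed when KIM-1 stays flat and someone wants to conclude that there is no injury. Cells can die without a clear rise, so that conclusion calls for counts of dead cells and nuclei, along with evidence of exposure, however well polymyxin B performs.

Your extract would already have produced a clear rise of its own, and the meeting only decides whether to investigate further. Any cell death the marker missed would point toward the same decision.

Do your ordinary checks that the standard curve passed, the samples were in range, and flow and collection times matched between groups. Average the technical wells for each chip, plot the five extract values beside the five vehicle values, and report the fold increase with its confidence interval. State the concentration and the 72-hour exposure, and present the finding as a signal in chips without claiming harm to people. Recommend adding the extract to the list for further kidney testing.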